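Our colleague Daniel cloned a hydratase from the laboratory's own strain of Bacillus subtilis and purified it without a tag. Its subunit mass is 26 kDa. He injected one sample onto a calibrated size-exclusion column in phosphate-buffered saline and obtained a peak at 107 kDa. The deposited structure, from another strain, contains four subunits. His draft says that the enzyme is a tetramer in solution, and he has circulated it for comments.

The evidence does not yet support that sentence. Elution reports hydrodynamic size, and calibration alone can be off by about a quarter. A compact or dissociating hexamer of 156 kDa could elute here and match the structure by coincidence.

Daniel should first align his clone's actual sequence with the deposited one, looking for cysteines. A single extra cysteine can create linked dimers that build a different assembly. How often this happens is uncertain, but SDS-PAGE with and without reductant is an easy test. If linked dimers appear, he should compare native masses with and without DTT.

Whatever the gel shows, he needs masses that do not depend on shape. He should run native mass spectrometry in volatile buffer across roughly 0.2–40 µM and compare the low end with mass photometry near 100 nM, which will miss his monomer. Proportions that shift on dilution indicate equilibrium, while fixed proportions suggest trapped species.

Each species should be reported with its concentration, buffer, redox state and variant. Until then, the draft should say "apparent mass 107 kDa, stoichiometry provisional."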